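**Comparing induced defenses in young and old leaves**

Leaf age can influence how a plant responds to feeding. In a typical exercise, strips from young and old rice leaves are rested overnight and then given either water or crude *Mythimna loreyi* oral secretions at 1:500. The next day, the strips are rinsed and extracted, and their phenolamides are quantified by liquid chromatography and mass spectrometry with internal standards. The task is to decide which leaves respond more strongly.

Use the measurements from the crude treatment as they stand, comparing the increase over water controls between leaf ages, with separate plants as replicates.

Crude secretions cause trouble when a leaf's peroxide burst is measured with luminol, because they suppress the light even at 1:500. That assay calls for dialysis with a 3.5 kDa cut-off, a 1:100 dose of the retained material, and several hours of readings. Here, metabolites are detected by mass, so there is no light to suppress. Dialysis would add work and might discard small elicitors.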